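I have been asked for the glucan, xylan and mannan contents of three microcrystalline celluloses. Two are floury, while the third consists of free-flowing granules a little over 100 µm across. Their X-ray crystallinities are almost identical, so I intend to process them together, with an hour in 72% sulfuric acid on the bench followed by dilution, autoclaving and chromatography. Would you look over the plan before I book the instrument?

Give the granular product special attention. Matching crystallinity does not guarantee matching hydrolysis, and some agglomerated grades remain partly solid after a one-hour swell, probably because acid enters them slowly. You would then report too little glucan.

Ball-mill and dry that product, then compare one-hour and four-hour swells at room temperature, with a floury product as your control. For each condition, accurately weigh three portions of about 5 mg and mix each with 50 µL of 72% (w/w) acid. After swelling, add 1.45 mL of water and autoclave at 121 °C for an hour beside sugar standards. Spin the tubes and inspect them for residue.

If glucose climbs while xylose and mannose hold steady, the hour was too short. Falling xylose would indicate degradation, although noticeable loss is not expected. This check matters because four hours is only a lightly tested starting point.

Express the recovery-corrected anhydro sugars as percentages of the dry weight. Several percent may remain missing, so check lignin and extractives and state the shortfall without rescaling to 100%.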